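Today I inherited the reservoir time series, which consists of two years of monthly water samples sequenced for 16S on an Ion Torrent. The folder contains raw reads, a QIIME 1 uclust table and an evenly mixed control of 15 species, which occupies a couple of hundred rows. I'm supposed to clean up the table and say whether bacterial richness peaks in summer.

Natural water holds many rare taxa, whereas an even mock has only abundant members. Any threshold I raised to get exactly 15 could therefore strip out real seasonal diversity. I'll start gently, borrowing the Illumina convention of 0.005% of all reads, and check its suitability by counting what the water samples lose at neighbouring values. Should the control still be several-fold too rich, I'll look for overlooked chimeras and contaminants and redo the whole series in UPARSE or mothur. Both usually generate far fewer spurious OTUs than uclust.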